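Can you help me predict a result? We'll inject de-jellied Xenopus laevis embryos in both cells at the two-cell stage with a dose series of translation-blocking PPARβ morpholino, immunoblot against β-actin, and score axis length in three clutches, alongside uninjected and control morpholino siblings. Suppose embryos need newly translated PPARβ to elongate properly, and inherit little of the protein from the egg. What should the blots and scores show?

The first consideration is whether the morpholino could run out. Roughly 10 to 40 ng is 1 to 5 pmol, giving micromolar concentrations in an embryo of about 1 μl. Even a generous ten million target transcripts amount to only about 0.00002 pmol. Morpholinos resist degradation, and cleavage divides the embryo without enlarging it, so this excess should last through the day or two needed for elongation.

Timing is the other possible limit, because existing protein is unaffected. Injection occurs at roughly 1.5 hours, whereas gastrulation begins at around 9 to 10 hours, leaving ample time for spreading and binding. With little inherited PPARβ, there is no substantial reserve to mask the block, and injecting both cells covers both sides.

The blots should therefore show PPARβ falling with dose towards a faint residual band, clearest once controls have accumulated the protein, while β-actin stays roughly level. By tailbud stages, axes should be progressively shorter and more embryos affected in all three clutches, possibly with little effect at the lowest dose and a plateau at the highest. Control morpholino embryos should resemble uninjected siblings in both protein level and length.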